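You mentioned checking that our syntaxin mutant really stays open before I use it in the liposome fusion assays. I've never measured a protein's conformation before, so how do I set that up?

I'd use single-molecule FRET, which reports the distance between two dyes: closed syntaxin gives high FRET and open gives lower.

1. Put a published cysteine pair, one in Habc and one in the SNARE motif, into mutant and wild type, using soluble constructs without native cysteines.
2. Reduce, desalt, and label about 50 µM protein overnight at 4 °C, pH 7.2, with fivefold excesses of Alexa 555 and 647 maleimides. Remove free dye by gel filtration.
3. Book help on a confocal with alternating excitation, and collect several thousand bursts at 50 to 100 pM with 0.01% Tween 20.
4. Compare mutant, wild type, and wild type plus 1 µM Munc18-1, your closed reference, since wild type alone opens partly.

An open mutant should show clearly less high FRET than wild type. If your fusion assays include Munc18-1, test that combination too, because it can close even the classic LE mutant.

If the unlabeled mutant later behaves like wild type, one possibility is that the dyes helped open it. Check by comparing labeled and unlabeled mutant in a gel assay of SNARE complex assembly, which opening speeds up.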